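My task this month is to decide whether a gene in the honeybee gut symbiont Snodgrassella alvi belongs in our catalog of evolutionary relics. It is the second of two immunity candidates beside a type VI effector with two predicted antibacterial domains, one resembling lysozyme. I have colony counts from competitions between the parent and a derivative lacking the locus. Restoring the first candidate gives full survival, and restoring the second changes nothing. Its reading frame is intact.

I can only see protection where there is killing to prevent. If Snodgrassella naturally withstands the lysozyme-like domain, a perfectly good immunity gene would give these same counts. There are few precedents, so I need to check with different prey.

I'll try laboratory E. coli, first expressing each domain separately, with a periplasmic signal on the lysozyme-like one and the secretion domain as a control.

The main labor will be the attacker, because its other effectors could kill E. coli and bury my signal. I'll identify them from wild-type and secretion-deficient secretomes, then delete them along with mine, leaving immunity and machinery intact. That strain must still export Hcp while killing no more than a secretion-deficient mutant.

Next I'll supply an empty vector, the whole effector, or each truncation, confirming secretion. Both species will carry neither, either, or both candidates and face a fourfold excess of attackers for four hours on agar, adjusted as needed.

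If only the second gene restores log counts against the lysozyme-like truncation, it is functional. If that truncation kills neither species, I'll try other prey before judging.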